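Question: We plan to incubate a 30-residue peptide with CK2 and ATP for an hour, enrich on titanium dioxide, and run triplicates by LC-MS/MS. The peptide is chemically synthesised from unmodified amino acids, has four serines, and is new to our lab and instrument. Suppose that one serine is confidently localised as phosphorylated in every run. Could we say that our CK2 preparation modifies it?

Best answer: You would be inferring an enzyme's action from the end product alone. That goes wrong when the starting material can acquire the same mark elsewhere, because a spectrum doesn't record origin.

Substrates made in bacteria can give intermittent phosphosites without added kinase, inflating the target list. Host phosphorylation, contaminating kinases and carryover are possible sources. Labs' results are mixed, so anyone using such a substrate should check it with replicated ATP-only reactions, processed identically.

Your peptide, however, has never been in a cell. It brings no host phosphate or host enzymes, and there are no older samples of it to carry over. So yes, run the triplicates as planned, and assign the reproducible site to your CK2 preparation, acting on this peptide in vitro.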